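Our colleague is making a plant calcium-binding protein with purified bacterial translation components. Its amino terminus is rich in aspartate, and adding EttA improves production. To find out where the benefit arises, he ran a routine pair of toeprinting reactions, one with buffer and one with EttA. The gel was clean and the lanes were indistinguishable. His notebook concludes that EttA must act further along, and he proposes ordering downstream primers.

A toeprint forms when reverse transcriptase runs into a ribosome that is still sitting on the RNA. Ribosomes that abandon an acidic stretch leave nothing to run into, and rescued ribosomes have moved along. His gel is therefore consistent with rescue at the amino terminus. Moving downstream is also a poor bet, as this kind of dependence fades by about residue 30.

I recommend keeping the primer and adding EttA-EQ2, whose disabled ATPase sites keep it bound to the ribosome. He should run buffer, active EttA and EQ2 on his current template and on one with the early aspartates replaced by asparagines. Each needs a retapamulin marker, a ribosome-free lane and a ladder. A sensible starting concentration is 5 µM. EQ2 will stop some ribosomes at the start codon while allowing others to reach the motif, and he should lower it if none get through.

An internal EQ2 band confined to the aspartate template would place the P site roughly 15–16 nucleotides upstream. Experience with this approach is limited, so he should confirm the position with reporter point mutants.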